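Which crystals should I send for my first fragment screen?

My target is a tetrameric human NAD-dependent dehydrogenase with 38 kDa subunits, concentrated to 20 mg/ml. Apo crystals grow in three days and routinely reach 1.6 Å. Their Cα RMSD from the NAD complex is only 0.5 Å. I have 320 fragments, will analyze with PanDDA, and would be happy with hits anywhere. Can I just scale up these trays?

Scaling up could give you a long hit list consisting mostly of moving protein. PanDDA looks for density that departs from the average across crystals. Without NAD, the cofactor loops may adopt different arrangements in different crystals and swamp the real ligands. Your resolution does not exclude that, and the RMSD ignores residues too disordered to model.

Unless you need the NAD pocket itself, plan on co-crystallizing with saturating NAD. The substrate site, interfaces and surface remain available, and ligands for such a common cofactor pocket would probably be unselective.

1. Compare your structures around the cofactor, looking for gaps, weak density and high B-factors. If NAD improves local order, or the answer is unclear, go holo.
2. Add 5 mM NAD to the protein before setting drops. Your subunits are about 0.5 mM, so that is roughly a tenfold excess. Check that L/(L + Kd) exceeds 0.95, using free NAD in the drop for L. Leaving it on ice for 15–30 minutes is an optional precaution.
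3. Keep substrates and inhibitors out, since you want to sample their pockets.
4. Mock-soak a crystal and confirm that NAD and the loops remain well defined. A reasonable starting soak is 100 mM fragment with 10% DMSO for 24 hours, so mimic that without fragment. Include NAD if its occupancy drops.
5. Run PanDDA on about 40 solvent-only crystals and some fragment soaks. Repeated events on the same loops, especially in blanks, mean heterogeneity. Finish the ground-state model, including partly ordered termini, and change protein state if they continue.
6. Look carefully at extra density next to convincing fragments, which can stabilize real alternative conformations.

Apo remains reasonable if its own pilot is clean, and clustering datasets by conformation may help there. The evidence behind this advice is slim, so trust your pilot and do not count on a particular hit rate. Weak hits may rest mainly on event maps, and inhibition needs a separate assay.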